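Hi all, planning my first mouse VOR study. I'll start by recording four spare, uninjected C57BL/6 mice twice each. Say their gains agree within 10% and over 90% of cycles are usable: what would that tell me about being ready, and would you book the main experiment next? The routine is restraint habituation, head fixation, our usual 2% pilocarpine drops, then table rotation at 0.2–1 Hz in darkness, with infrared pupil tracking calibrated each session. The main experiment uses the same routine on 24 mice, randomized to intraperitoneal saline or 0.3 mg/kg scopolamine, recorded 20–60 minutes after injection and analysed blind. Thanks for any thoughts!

Repeatable gains and over 90% usable cycles would show that your restraint, calibration and tracking work in a mouse whose pupil is held small by pilocarpine. That matters because mouse pupils dilate widely in darkness, and their edges can disappear behind the eyelids.

Could you get that reassuring pilot and still be unready? Pilocarpine is a muscarinic agonist, and scopolamine blocks the same receptors in the iris. Given systemically, it may weaken or overcome the constriction on which your tracking relies. The local concentration from 2% drops might be enough to hold, but uninjected mice cannot tell you, however well they perform.

Suppose the main experiment then showed lower gain with scopolamine. A vestibular or arousal effect would be plausible, but so would a large, partly hidden pupil whose estimated centre moves too little. Calibrating each session helps only if the pupil remains trackable and the calibration holds as its size changes over the 20–60 minutes. Randomization cannot balance an artefact caused by the treatment, and conspicuously large pupils could reveal the groups to a blinded analyst.

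What if you saw no difference? Noisy traces and the selective loss of cycles from the most affected mice could conceal a real effect. Injection stress is less troubling, since the saline group shares it. The pupil problem falls on one group only, and you could use all 24 animals before understanding it.

I would hold the booking until the spare mice have had the actual treatment. Provided your animal protocol covers it, make their two sessions one with saline and one with 0.3 mg/kg scopolamine, on separate days with the usual drops. Record in darkness through the full window, comparing pupil diameter, edge visibility, calibration stability and usable cycles. Don't require matching gains, since a change there may be your effect.

If the pupils stay comparably small and trackable, book the main experiment. If they dilate enough to disturb tracking, switch both groups to a method independent of the pupil, such as a corneal marker, and book once that works.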